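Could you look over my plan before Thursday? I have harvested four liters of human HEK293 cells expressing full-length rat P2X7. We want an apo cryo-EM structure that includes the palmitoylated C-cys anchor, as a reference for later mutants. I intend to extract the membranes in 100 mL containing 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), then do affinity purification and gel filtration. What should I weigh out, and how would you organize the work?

Your concentrations are appropriate, so weigh out 2.04 g DDM and 486 mg CHS Tris salt. Sterol supply becomes a concern when the receptor itself is human P2X7, where roughly 17 mM CHS is used to keep the cytoplasmic regions from fading out of the map. Although your host cells are human, they are making the rat protein, for which 8 mM is sufficient.

1. On Wednesday, sonicate the detergent stock until dissolved and chill the buffers.
2. On Thursday, homogenize the membranes in 50 mM Tris at pH 8.0 with 150 mM NaCl and 15% glycerol. Add the stock and make up to 100 mL.
3. Stir at 4 °C for 90 minutes, then clarify in the cold at 186,000 × g for one hour.
4. Capture the receptor on resin, using Tris-buffered saline with 1 mM DDM, 0.2 mM CHS and 5% glycerol.
5. Gel-filter into 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, and take the trimer peak forward to routine grid screening.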